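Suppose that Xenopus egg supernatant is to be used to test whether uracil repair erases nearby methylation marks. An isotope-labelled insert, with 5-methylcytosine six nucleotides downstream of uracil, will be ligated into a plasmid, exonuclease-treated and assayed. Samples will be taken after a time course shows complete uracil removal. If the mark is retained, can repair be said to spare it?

Unfinished repair would not explain retention, since completion is checked.

The inference does, however, depend on DNA in one physical condition representing DNA generally. Where that condition influences how far an enzyme travels, an apparently protected site may simply be out of reach in that preparation.

The ligated plasmid is relaxed, and patches on it usually end within 2 nt, well short of the mark. Retention would suggest a protection that might vanish on other DNA.

Relaxed circles conceal this extract's longer patches. With negative supercoiling, about two-thirds exceed 2 nt and about a third reach 7 nt or more, probably because proteins assemble differently before incision. The investigator should therefore treat half the plasmid with gyrase and ATP for three hours at 37°C and mock-treat the remainder. After phenol extraction, precipitation and a chloroquine gel to verify topology, both are assayed for loss of label and methylation. Until then, retention can be claimed only for this sequence in relaxed DNA.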